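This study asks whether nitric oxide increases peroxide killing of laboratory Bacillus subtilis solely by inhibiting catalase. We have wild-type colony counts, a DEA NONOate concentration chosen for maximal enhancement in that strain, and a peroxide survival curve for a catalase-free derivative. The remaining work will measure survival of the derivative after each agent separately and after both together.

We will titrate the donor downward, because the wild-type optimum could conceal a second pathway. In E. coli, sensitization through respiratory arrest saturates early, while surplus NO protects and can cancel it once catalase is gone. Whether Bacillus behaves likewise needs checking.

The primary analysis will cover one to five times the lowest dose that stops oxygen uptake, crossed with peroxide levels around bacteriostasis. The wild-type optimum will be a comparator. From surviving fractions S, we will plot I = log10[S(both) / (S(donor) × S(H2O2))] against dose. Reproducibly negative values will indicate catalase-independent sensitization, even if the comparator shows none.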